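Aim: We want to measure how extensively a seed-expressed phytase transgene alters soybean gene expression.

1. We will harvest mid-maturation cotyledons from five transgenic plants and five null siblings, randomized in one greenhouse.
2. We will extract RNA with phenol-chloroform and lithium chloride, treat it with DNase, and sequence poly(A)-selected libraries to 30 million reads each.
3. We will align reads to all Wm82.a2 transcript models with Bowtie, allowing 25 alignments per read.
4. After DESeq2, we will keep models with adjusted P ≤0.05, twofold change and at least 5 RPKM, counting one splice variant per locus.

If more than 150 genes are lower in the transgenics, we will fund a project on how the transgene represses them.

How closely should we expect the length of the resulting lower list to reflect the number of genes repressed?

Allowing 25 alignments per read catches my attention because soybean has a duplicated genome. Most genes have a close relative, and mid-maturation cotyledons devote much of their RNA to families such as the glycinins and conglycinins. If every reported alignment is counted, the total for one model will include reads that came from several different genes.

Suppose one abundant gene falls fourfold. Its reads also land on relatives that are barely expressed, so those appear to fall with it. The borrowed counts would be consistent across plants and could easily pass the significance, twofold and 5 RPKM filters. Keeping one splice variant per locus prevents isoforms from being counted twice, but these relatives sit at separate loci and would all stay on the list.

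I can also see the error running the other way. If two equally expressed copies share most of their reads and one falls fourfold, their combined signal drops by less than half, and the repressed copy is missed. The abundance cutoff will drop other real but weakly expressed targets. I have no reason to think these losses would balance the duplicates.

A quantifier that apportions shared reads would reduce both errors. Could anything besides a gene family make many entries move at once? Residual ribosomal RNA varies among poly(A) libraries, which would matter little if it had nowhere to align. However, Wm82.a2 lists dozens of ribosomal DNA segments as ordinary genes, a quirk that turned up experimentally and that one would not guess.

If your transgenic libraries hold substantially less rRNA, those models can drop as a block and pass the significance, twofold, abundance and splice variant filters. They can make up something like a quarter of a lower list, although the evidence on size is thin and your imbalance could be absent or reversed. A raw total somewhat above 150 would therefore not establish that 150 genes were repressed.

I would keep the experiment, compare all transcript models with rRNA sequences, and set the matches aside before normalization and testing. Report them separately beside each group's rRNA read fraction, and fund the project only if the remaining lower list still exceeds 150.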